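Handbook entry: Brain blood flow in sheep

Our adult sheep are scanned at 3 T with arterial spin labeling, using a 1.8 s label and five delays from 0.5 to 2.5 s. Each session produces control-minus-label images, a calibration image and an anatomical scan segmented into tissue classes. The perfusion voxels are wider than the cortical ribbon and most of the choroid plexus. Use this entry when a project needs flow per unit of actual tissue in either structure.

1. Give cerebrospinal fluid (CSF) its own term beside gray matter (GM) and white matter (WM):

   ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

   Each p is a voxel fraction and each m an unknown pure signal. Labeled water enters CSF and lingers, since T1 there is about 4.3 s. The customary GM/WM model credits this signal to tissue, inflating cortex by roughly 10% and plexus by roughly 30%.

2. Resample all three fractions into perfusion space, so that they describe the measured voxels.

3. Reduce arterial signal, which otherwise passes for perfusion. Fit each voxel with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b), present from arrival time ATT until ATT plus the label duration, and subtract that term. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

4. Solve the first equation by least squares over 5×5 in-plane kernels at every delay, with one row per voxel. Disregard mCSF where fluid is scarce, because it becomes unstable.

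5. Fit the kinetic model to mGM across delays to obtain flow. For the plexus, confirm that it is segmented as GM, then use a region covering it and adjacent fluid. If it gets a separate column, retain CSF too.

6. Rerun without CSF as a check. Plot the relative difference by delay and in 10% GM bins, excluding voxels above 30% WM. Including CSF should lower values mainly near ventricles and sulci, and barely above 90% GM. This matters because the expected sizes rest on limited human data, partly reflecting arteries, and better accuracy is established only in simplified simulations.

7. Never report mCSF as blood–CSF exchange. Arteries crossing the fluid contaminate it even after subtraction, producing an early peak and rapid decay. Exchange measurements need echo times around 1.3–1.8 s.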